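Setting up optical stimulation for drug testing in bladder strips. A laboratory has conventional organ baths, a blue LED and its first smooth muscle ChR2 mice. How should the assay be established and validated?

Start by establishing a reproducible, submaximal light response, then show that it is myogenic and responds correctly to reference drugs.

Cut strips about 2 by 8 mm, removing the mucosa unless its signaling matters to your question. Equilibrate for an hour at 5 to 10 mN in carbogenated Krebs at 37°C, then record responses to 60 to 80 mM KCl and 1 µM carbachol.

Fix the LED (about 470 nm) so that it covers the whole strip, and measure irradiance through the bath wall. Explore roughly 0.01 to 5 mW/mm² and 0.1 to 10 seconds, adding a light guide if the water jacket costs too much light.

Repeat the intensity series with 1 µM nifedipine. In arteries, bright light can mask L-type block, apparently by admitting calcium through ChR2 itself, so check whether bladder does the same. Choose a setting giving 50 to 80% of maximum, or less if needed for nifedipine to block it as fully as it blocks KCl. Apply it to fresh strips every two to three minutes.

Validation should show that:

- Opsin-negative strips do not respond, and bath temperature stays steady.
- Responses survive 1 µM tetrodotoxin and 1 µM atropine.
- Nicardipine, nifedipine or a potassium channel opener inhibits concentration-dependently. Protect dihydropyridines from daylight, and check that test compounds tolerate your LED.
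- Vehicle-treated strips remain stable throughout.

For testing, obtain three baseline responses within about 10%, then add drug cumulatively, allowing 10 to 15 minutes per concentration. Measure peak and area against baseline, counting animals as replicates.

Add electrical field stimulation when you need to locate a drug's action, since inhibiting nerve-evoked but not light-evoked contractions points to neurotransmission or its receptors.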